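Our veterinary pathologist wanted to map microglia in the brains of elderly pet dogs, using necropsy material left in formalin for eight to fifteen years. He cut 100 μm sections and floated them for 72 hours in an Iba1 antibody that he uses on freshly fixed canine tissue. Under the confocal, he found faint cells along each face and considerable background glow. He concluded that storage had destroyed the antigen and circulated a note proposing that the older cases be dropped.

Dropping these cases is premature. A single incubation cannot distinguish a destroyed antigen from antibody that ran short or moved too slowly through heavily fixed tissue. In long-stored human brain, similar staining often improves when the primary is renewed once or twice, with no retrieval, clearing or increase in concentration. That experience is chiefly qualitative and mostly concerns thinner sections, so he should check it in dog as follows.

He should cut serial sections, making sure to include his oldest case, and assign them to one, two or three primary rounds, with matching controls that lack primary. All should first lie in phosphate-buffered saline beneath an ultraviolet source, such as a 30-watt lamp, for 18–24 hours. Reducing the glow makes fine processes easier to detect. Next come 30 minutes of permeabilization in 0.3% Triton X-100 and a two-hour block in the same solution containing 2% horse serum.

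Each round consists of 72 hours on a shaker at 4 °C, with primary at around 1:200–1:250 in blocking solution. Between rounds, he must discard the old solution and mix a new batch. Three rounds are the starting recommendation for his thickness, although two may serve at 50 μm. After washing, his 100 μm sections need two hours of secondary at room temperature, then two more in fresh secondary. The whole exercise takes about eleven days.

Without altering the confocal settings between samples, he should record full stacks and plot signal minus background at each depth. Two bright faces around a dark core indicate that penetration is probably still incomplete. Progressive dimming with distance from the lens is more likely optical. He should settle on the lowest number of rounds that reveals recognizable microglia uniformly from face to face.

If the third round does not help, he should try another Iba1 antibody before abandoning the cases, since antibodies to this target differ in how well they label archived tissue.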